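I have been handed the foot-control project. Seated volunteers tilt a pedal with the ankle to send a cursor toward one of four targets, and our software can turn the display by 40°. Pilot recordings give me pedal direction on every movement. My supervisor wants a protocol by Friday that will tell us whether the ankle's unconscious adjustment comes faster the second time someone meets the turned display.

What else changes the second time? People remember the trick and use it immediately. If I scatter "go straight, no strategy" trials through training, any failure to switch will inflate round two most. An extra 20° of aiming with 15% carried over would give me 3° of false savings, even with identical schedules. That leakage is inferred rather than directly measured, so I cannot simply subtract it.

I will have people always try to hit the target, and report their aim before every movement in both rounds. Implicit adaptation is then pedal angle minus reported aim. Each round will close with ten no-feedback cycles straight at the target, after the same pause.

For washout I need at least as many normal-feedback cycles as learning cycles, with one-minute breaks to expose rebound. But normal feedback itself dampens later adaptation. I therefore need first-time learners with matched normal practice before blaming any decline on prior exposure.

I will fix early and late windows beforehand and test both directions. Tasks differ, so I will cross-check using a fixed-path cursor that people are told to ignore.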